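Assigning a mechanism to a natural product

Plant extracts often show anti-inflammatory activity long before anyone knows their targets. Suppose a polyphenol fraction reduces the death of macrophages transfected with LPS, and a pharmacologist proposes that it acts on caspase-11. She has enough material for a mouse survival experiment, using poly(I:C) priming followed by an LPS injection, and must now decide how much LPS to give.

The customary choice is a dose that kills normal mice and spares most *Casp11*−/− mice, but such deaths can remain TLR4-dependent despite priming. A fraction that merely antagonized TLR4 would then protect. Instead, titrate to the smallest dose that consistently takes primed *Tlr4*−/− mice to humane endpoints, observing for more than two days. Begin near 25 mg/kg in PBS, a single-colony estimate that needs local confirmation. *Casp11*−/− mice must keep some advantage, although roughly three quarters may be lost. Protection of *Tlr4*−/− mice at this dose shows that the fraction acts beyond TLR4.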